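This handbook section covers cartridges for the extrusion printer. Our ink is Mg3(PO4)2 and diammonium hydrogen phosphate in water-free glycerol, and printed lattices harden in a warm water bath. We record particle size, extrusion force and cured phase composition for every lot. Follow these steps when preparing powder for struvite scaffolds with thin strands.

1. Stop milling near 13 µm. Going finer adds no conversion and can replace nearly all the struvite with dittmarite, which needs less water.
2. Apply this to thin strands too. Restricted water entry apparently outweighs extra surface even in small pieces.
3. If extrusion is difficult, substitute 3–4 µm powder for a quarter of the Mg3(PO4)2. Mixed sizes flow more easily, whereas fines alone can stiffen the ink.
4. Use the fewest fines that print well, because they reduce struvite.
5. Check a cured lattice by diffraction, because this guidance has little testing behind it.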